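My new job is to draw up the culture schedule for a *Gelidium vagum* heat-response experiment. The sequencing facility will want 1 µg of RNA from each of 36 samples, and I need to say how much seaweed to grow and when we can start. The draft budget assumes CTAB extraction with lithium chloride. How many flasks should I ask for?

My flask count depends on RNA per gram, so extraction comes first. With this species, CTAB loses around three quarters or more of what phenol-free guanidine lysis and a silica column recover, and its RNA is less intact. I would be growing about four times the tissue, at least, for worse material.

I will budget for standard RNeasy Plant Mini columns plus DNase and measure the yield from spare fronds. Dividing 36 µg by that yield per gram gives the minimum biomass, and I will request flasks for that plus a reserve.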